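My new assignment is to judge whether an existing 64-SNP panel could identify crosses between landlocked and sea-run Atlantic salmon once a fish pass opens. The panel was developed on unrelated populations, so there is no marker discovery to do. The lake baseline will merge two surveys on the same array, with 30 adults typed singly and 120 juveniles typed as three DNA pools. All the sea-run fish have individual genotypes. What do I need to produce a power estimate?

Most of my lake baseline rests on pools, and salmon pools on arrays give higher Fst than the same fish typed singly. Borrowing a panel takes care of marker selection bias but leaves this untouched.

The most useful purchase is individual typing of one juvenile pool at the 64 SNPs. With the sea-run fish as a constant comparison, pooled Fst minus individual Fst gives my gap. If that is zero or negative, I'll simulate normally.

A positive gap, or no chance to measure one, means adjusting the lake baseline, even though it is only partly pooled. I'll reset frequencies of 0 and 1 to 0.025 and 0.975. For each lake frequency f, I'll draw from Beta(kf, k(1 − f)), starting with k = 200, and retain the first value nearer the sea-run frequency. My target, only a rule of thumb, is for simulated parental Fst to drop by the gap or more, or about 7% without one. A smaller k pushes harder.

If hybrid assignment meets our requirement both with and without the shift, I'll approve the panel. If it passes only without, I'll have all the juveniles typed singly and reassess.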